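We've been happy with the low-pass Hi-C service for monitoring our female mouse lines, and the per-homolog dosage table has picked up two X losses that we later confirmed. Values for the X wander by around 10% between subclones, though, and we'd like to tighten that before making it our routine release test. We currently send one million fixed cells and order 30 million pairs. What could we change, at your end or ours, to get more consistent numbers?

First, ask us to recompute your existing tables from interchromosomal pairs only, dividing the X allele ratio by the autosomal one. If your subclones have a fixed inactive X, cis pairs can inflate its count by an amount that differs between them, possibly through folding. At 30 million pairs, counting noise should be around 1% in a typical hybrid, so more reads or cells are unlikely to help.

The gain may depend on protocol, and sensitivity to low-level mosaicism is uncertain, so check against shallow whole-genome sequencing, which remains the safer release test. Set aside an unfixed pellet from the same harvest for about 5 million pairs, with a validated XX control. Set pass limits from replicates of good lines and your two confirmed losses, and check borderline results by X FISH.

Digestion and ligation also vary, so if you keep Hi-C, standardise confluence and fixation (fresh 2% formaldehyde, 10 minutes) and ask us to process subclones together. Duplicate preparations of a few will show how much variation is technical.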